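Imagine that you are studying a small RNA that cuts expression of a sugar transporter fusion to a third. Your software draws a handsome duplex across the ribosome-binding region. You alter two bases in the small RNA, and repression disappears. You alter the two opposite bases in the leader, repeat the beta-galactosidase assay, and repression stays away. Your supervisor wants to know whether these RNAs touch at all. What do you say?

You say that you don't know yet. Suppose those same bases also grip a second stretch of the leader. Your mutation spoiled both contacts, and you fixed just one. The wild-type sRNA may even keep repressing your edited reporter. So cover up the favourite site and search again, through to the early codons, allowing wobbles and short matches. Then repair site one, site two, and both. Challenge each with both sRNAs, relative to its own empty-vector control. If only the double repair reverses which sRNA works, your first site was real all along.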